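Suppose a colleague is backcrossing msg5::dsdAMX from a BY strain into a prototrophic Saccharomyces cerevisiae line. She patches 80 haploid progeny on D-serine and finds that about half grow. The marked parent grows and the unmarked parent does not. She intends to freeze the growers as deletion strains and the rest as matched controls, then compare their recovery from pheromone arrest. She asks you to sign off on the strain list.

The list needs a molecular check first. Plate calls for dsdAMX go wrong more often than those for antibiotic markers, and she should allow for a tenth or more being wrong, although that figure has only a single cross at this locus behind it. Her even split would survive errors in opposite directions, and two parents cannot stand in for all the genotypes among their offspring. Mislabeled strains would mix her deletion and control groups, and one chosen for the next backcross could lose her the allele.

She should test for both the cassette and intact MSG5 by PCR in 20 growers, 20 nongrowers and both parents, choosing varied progeny from the stocks she will use. A single confirmed mismatch means typing all 80 and reviewing the medium. Complete agreement puts the error rate below about 7.5% with 95% confidence, and she should test more if her comparison needs a tighter limit.

Sign off once that is done, with disagreements corrected and unresolved strains left unassigned.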